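A fungal colony growing on two drugs carries a resistance from each parent, so people count such colonies to measure cell fusion. Yet in some species, mutants unable to merge their nuclei give few colonies although their cells fuse normally. Probably the fused cells arrest or die. Notice what is general here: the count needs the event plus something else, and when the something else fails, we blame the event.

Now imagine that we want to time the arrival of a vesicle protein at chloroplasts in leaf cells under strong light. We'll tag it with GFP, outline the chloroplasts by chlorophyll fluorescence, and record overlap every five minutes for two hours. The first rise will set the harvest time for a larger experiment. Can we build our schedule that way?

Well, arrival is our fusion, and lying on top of chlorophyll is our colony growth. Chlorophyll is inside the chloroplast, and a vesicle could stop at the outside. If so, overlap might rise late or never, and we would harvest at the wrong time or cancel a good experiment. The mycologist escapes by turning to a microscope. We're already at one, so we must change what we calculate.

I can't tell you that this plant protein behaves that way. But we know that recruited protein can sit next to its target and escape an overlap score, because Ral GTPases do so at mitochondria after the uncoupler CCCP. So draw intensity profiles across chloroplasts at early, middle and late times, under both strong and ordinary light. If the peaks are separate, measure puncta-to-chloroplast distances throughout. Chloroplasts move in strong light, so compare each frame with puncta randomly repositioned in the same cytoplasm. Then schedule your harvest for when proximity rises above that baseline.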